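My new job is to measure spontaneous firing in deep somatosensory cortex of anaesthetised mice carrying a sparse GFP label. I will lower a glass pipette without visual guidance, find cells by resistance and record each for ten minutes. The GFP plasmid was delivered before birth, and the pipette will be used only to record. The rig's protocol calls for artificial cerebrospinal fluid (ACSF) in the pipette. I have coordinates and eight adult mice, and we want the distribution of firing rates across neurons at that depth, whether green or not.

These recordings arise when a pipette tip rests against an intact neuron and picks up the currents that accompany its spikes. The membrane stays closed, and the pipette fluid remains outside the cell.

I know of a similar arrangement in which ACSF is a poor choice. When a pipette is used to electroporate plasmid into unseen mouse neurons, saline or ACSF can give good contacts and almost no labelled cells, which makes potassium gluconate internal solution the default. The evidence is limited, and the idea that sodium harms the opened cell is untested.

Does that apply to me? These animals received their plasmid before birth. I am not permeabilising anything, and my result does not depend on a cell expressing DNA afterwards. ACSF is therefore right. A potassium-rich fluid leaking from the tip could even depolarise nearby neurons and alter the rates I want to measure.

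I'll go ahead with the usual procedure.

1. I'll fill a pipette of about 5 MΩ with filtered ACSF and enter under positive pressure to keep the tip clean.
2. At the target depth, I'll lower the pressure, note baseline resistance and advance in steps of about 2 µm.
3. When resistance rises consistently, I'll stop, release the pressure and let the contact settle.
4. I'll record for ten minutes, logging depth, body temperature and anaesthetic state.
5. I'll reject recordings with injury bursts, drifting spike shapes or signs of break-in, since these do not reflect undisturbed firing.
6. I'll log silent contacts separately, because they may not be neurons, and state that leaving them out favours active cells.
7. I'll divide each cell's spike count by its recording time and plot the rates, keeping track of which mouse supplied each cell.

The rig's protocol suits this job as written, so I'll make fresh ACSF in the morning.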